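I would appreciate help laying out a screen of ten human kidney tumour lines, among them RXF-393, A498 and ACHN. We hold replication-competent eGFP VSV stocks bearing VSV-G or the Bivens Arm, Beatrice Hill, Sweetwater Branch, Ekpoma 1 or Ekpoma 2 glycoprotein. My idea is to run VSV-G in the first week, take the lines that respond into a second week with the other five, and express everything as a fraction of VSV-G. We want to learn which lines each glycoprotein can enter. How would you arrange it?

Put all six viruses on all ten lines, without making VSV-G a qualifying round. RXF-393 would fail your first week, yet the Bivens Arm and Beatrice Hill glycoproteins infect it efficiently on that very core. Its obstacle is specific to entry through VSV-G, although it resists at least one tibrovirus glycoprotein as well, which is why a shortlist of envelopes is risky.

Set up the sixty combinations at MOI 3. Add uninfected wells for each line, and give the same six viruses to a susceptible reference line. Measure eGFP at 24 hours and again at 72 hours to catch late signal.

A line stays in if any envelope infects it strongly, including when VSV-G works only on the reference. If all six are weak in a line, mark it unresolved, since you cannot tell from that where infection stops.

Drop the fractions too, because a tiny VSV-G denominator makes even modest infection look enormous. Make your final figure a ten-by-six table of percent positive cells, with VSV-G as one ordinary column.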